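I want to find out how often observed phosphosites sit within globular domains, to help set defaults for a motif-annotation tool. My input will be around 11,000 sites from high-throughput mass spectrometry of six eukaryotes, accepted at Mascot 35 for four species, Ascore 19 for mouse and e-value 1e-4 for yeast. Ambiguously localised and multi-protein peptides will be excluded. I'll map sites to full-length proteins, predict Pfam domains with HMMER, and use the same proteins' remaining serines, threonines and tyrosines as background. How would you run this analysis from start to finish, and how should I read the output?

Deduplicate the mapped sites, call domains using Pfam's gathering thresholds, and label every serine, threonine and tyrosine as inside or outside. For each species and residue type, report the fractions of phosphosites and background inside domains, with an odds ratio and confidence intervals bootstrapped by protein. Expect a sizeable minority inside and odds ratios below one, with weaker depletion for tyrosine. Read that as observed sites favouring linkers and tails, and have your tool downweight domain hits without discarding them.

False identifications are too few to explain such depletion and should fall roughly like background, slightly weakening it. For illustration, with 40% of background and 20% of true sites inside domains, 5% false sites would move your estimate only to 21%.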